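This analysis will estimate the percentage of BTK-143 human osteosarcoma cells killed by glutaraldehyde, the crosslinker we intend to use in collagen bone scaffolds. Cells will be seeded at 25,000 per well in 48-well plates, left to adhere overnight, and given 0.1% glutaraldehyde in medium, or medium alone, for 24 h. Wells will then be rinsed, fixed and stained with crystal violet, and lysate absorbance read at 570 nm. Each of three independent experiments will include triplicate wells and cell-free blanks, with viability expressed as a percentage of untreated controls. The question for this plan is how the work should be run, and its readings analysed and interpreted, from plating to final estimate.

Crystal violet measures material that remains attached to the well. It reports killing only when dead cells detach and are rinsed away, so the first consideration is what happens to a cell killed by glutaraldehyde. At 0.1%, roughly 10 mM, glutaraldehyde is a working fixative. It crosslinks cells in place within minutes, and their protein and DNA still bind the dye. Cell-free blanks cannot correct for this.

Amino acids and serum proteins will consume some aldehyde, but rescuing the cells would require removing nearly all of it before they were damaged. Reaction with cells is fast, and toxicity occurs far below fixative concentrations, so substantial survival is unlikely.

Treated wells should therefore retain approximately the biomass present at dosing while controls keep growing. With one to one and a half doublings in 24 h, a completely dead culture could read as roughly 35–50% viable, or higher if controls approach confluence. That figure would mainly reflect control growth, and it would reproduce well across experiments.

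As planned, the assay will substantially underestimate killing, which is probably close to 100%. The plating and exposure can be kept, but the endpoint should be ATP content or resazurin reduction, measured without fixation after thorough washing to remove residual aldehyde. Cell-free wells carried through the glutaraldehyde treatment, a known killed control and a plate read at dosing should be included. Viability is then the blank-corrected treated signal divided by the blank-corrected control signal, with the time-zero reading helping to separate death from growth arrest. Absence of regrowth in fresh medium would confirm the kill. Results should be summarised across the three experiment means, and a dilution series extending into the low micromolar range, plus extracts of washed scaffolds, would better represent the intended exposure.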